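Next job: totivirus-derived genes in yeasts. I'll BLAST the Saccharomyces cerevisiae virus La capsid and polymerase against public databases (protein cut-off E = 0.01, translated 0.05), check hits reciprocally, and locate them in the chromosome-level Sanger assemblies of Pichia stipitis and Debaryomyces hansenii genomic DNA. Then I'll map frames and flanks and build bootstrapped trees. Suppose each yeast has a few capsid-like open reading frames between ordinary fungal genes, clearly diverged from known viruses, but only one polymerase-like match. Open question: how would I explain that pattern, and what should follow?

Could the assemblies have joined viral contaminants to yeast sequence? Sanger assembly was built for cloned DNA and relies on overlapping reads and consistent mate pairs. These genomes fit that method, whereas totiviruses have double-stranded RNA and no DNA stage, so they should not enter the libraries. An artefact would require viral DNA plus repeated false joins in two species. With diverged sequences between ordinary genes, I find that very unlikely.

My homology search also relies on recognisable conservation, and the cut-offs are permissive. Reciprocal checks and alignments should remove chance hits. Totivirus polymerases are generally better conserved than capsids, so poor detection is unlikely to explain their scarcity.

I would therefore read this as real, old integration of totivirus sequence, probably through reverse transcription by retrotransposon machinery, followed by capsid duplication or preferential retention and loss of polymerase sequence. Intact capsid frames suggest recruitment by the host but do not prove it. Next I would use the trees and shared flanks to distinguish duplication from independent insertions, confirm junctions by PCR, and test for transcription and purifying selection, translating with the alternative yeast code because both species read CUG as serine.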